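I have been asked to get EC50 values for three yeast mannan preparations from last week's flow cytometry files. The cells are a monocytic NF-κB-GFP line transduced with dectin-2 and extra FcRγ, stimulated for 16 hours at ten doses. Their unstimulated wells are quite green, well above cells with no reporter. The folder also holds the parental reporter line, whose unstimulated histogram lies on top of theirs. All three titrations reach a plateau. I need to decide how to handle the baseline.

I should treat the baseline as ordinary reporter background and fit the curves as usual.

A bright resting well does deserve a second look in a line like this. Extra FcRγ can make dectin-2 sensitive enough to report the high-mannose glycans in its own culture. If the glow had appeared only after receptor and adaptor were added, I would grow the cells for about 48 hours in 25 mM mannose, with galactose as the control, before calling them resting.

But the parental cells are just as bright, and they have neither construct. The background was there before the lectin was introduced, so there is no added signal for a sugar competition to explain.

I will gate live single cells, take the median GFP of each well, and fit GFP = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the Hill slope. The zero-dose wells will inform a bottom shared by the three preparations. Then I will check the residuals and report each EC50 with its confidence interval, attaching the parental overlay to document the background.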